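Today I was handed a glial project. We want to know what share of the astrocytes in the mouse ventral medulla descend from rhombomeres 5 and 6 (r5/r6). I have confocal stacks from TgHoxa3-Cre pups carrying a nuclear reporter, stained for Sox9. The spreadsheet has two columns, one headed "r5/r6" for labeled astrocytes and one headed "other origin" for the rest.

Filling in those columns would put any astrocytes from caudal r6 under "other origin," because TgHoxa3-Cre reaches only r5 and rostral r6. I need MafB-Cre, which includes the whole of r6, on the same reporter. I will verify its reach in embryos, using the Egr2-Cre r5 stripe to find where r6 begins, and check for late Cre expression in astrocytes. Then I can divide labeled astrocytes by all astrocytes in each pup. Until then, my second column means "not r5 or rostral r6, with caudal r6 untested."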